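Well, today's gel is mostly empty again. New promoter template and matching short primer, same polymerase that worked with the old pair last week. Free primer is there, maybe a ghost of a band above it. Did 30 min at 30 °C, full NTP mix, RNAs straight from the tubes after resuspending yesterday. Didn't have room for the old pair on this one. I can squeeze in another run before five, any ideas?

My first suspect is the new pair not assembling productively, so use this run to compare it with the old pair and try annealing. Before pipetting, check that the primer's 3′ end pairs where intended, that the resuspension arithmetic is right, and that any separate 5′ promoter strand matches the new template.

From one master mix without NTPs, I'd run these lanes:

- Run the old pair exactly as last week.
- Repeat the new pair untreated.
- Heat the new RNAs to 90 °C for two minutes in buffer with 50 mM salt and no magnesium, then cool over 15 minutes.
- Try the annealed pair at 22 to 25 °C, with five times more primer if it's unlabelled or signal allows.
- Include the new pair without enzyme, to see whether the ghost is real.
- If the new primer pairs further into the template than the old one, omit the NTP matching the template base in the incoming nucleotide site (often base 2 or 3), provided extension is still possible. With some polymerases, that NTP seems to outcompete an overshooting primer. If a short product appears, shorten the overlap.

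Give the enzyme ten minutes with the RNA before adding NTPs, and pre-run the gel meanwhile.

If the old pair fails too, replace the NTPs and enzyme aliquot. If annealing or the cooler incubation helps, the problem was folding or weak pairing. If only the old pair works, check the new template's concentration and integrity tomorrow, then redesign closer to the old one.

While you're setting up, expose today's gel for longer. A real ghost band would mean that you have weak activity to build on.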